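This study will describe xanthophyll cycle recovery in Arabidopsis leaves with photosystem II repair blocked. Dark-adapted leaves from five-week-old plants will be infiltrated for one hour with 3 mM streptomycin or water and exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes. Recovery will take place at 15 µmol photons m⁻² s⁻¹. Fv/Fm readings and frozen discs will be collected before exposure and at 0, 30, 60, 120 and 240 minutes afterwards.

The primary outcome will be the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z), where Z, A and V denote zeaxanthin, antheraxanthin and violaxanthin measured by HPLC. Both arms will be assayed whatever the fluorescence shows. Neither equal Fv/Fm nor the nuclear origin of the epoxidase establishes normal pigment recovery, because streptomycin can slow epoxidation despite both.

We will first compare DEPS at the end of exposure. We will then estimate the difference between arms in its subsequent decline, with a confidence interval. Comparable maxima followed by greater retention under streptomycin will be interpreted as reduced epoxidation. Because prior support is sparse, a pilot will supply the variance needed to size the experiment for ten percentage points.

A null result will be accepted only if streptomycin prevents Fv/Fm recovery in severely stressed companion leaves, confirming uptake. A positive result will prompt a thylakoid assay for direct inhibition and immunoblots of total leaf extracts for epoxidase loss. Dependence on repair will be presented as a possible explanation only.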